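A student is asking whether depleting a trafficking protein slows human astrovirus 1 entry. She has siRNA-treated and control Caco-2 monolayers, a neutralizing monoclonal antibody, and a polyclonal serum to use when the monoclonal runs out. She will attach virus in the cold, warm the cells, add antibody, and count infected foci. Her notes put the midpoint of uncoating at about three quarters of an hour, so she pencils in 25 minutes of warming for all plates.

**1. Does the uncoating time justify her choice?**

No. Uptake happens first, but becoming resistant to added antibody is a different measurement. Half-escape takes approximately an hour with a monoclonal and can take two with serum. At 25 minutes, control foci may be too scarce to reveal a delay. The reason for the lag is unsettled, and other systems differ: most bound infectious metapneumovirus can escape within ten minutes.

**2. How should she choose and use the interval?**

She should hold antibody dilution, exposure and temperature constant and treat control cells after 0, 30, 60, 120, 180 and 240 minutes. The monoclonal should leave essentially no foci at zero. Escaped fraction equals foci with antibody divided by foci without. She interpolates the time giving 0.5, sampling earlier if the first warmed point exceeds it and later if counts keep climbing. At that time, a smaller fraction in depleted cells indicates slower entry.

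**3. Can she keep that interval when she switches to serum?**

No, she needs a fresh curve. The half-time belongs to the virus, cells and reagent together, and no general conversion factor exists.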